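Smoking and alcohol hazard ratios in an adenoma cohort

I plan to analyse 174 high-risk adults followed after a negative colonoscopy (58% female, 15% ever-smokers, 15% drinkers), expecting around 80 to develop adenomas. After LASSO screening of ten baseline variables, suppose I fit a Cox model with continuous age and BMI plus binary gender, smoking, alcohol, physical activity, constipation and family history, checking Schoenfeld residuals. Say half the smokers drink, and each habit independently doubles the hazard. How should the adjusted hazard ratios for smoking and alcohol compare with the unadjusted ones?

I'll start with the counts. There are about 26 smokers and 26 drinkers, with 13 people doing both, 13 doing each alone and 135 doing neither. Half the smokers drink, compared with about 9% of non-smokers, so each unadjusted estimate borrows some of the other habit's effect.

If the hazards multiply, smokers are an equal mix of relative hazards 2 and 4, averaging 3, while non-smokers average about 1.09. That gives an initial crude ratio near 2.75, and the same holds for alcohol. The highest-risk people leave the risk set first, so the fitted value should be slightly lower.

Could the overlap stop the model from separating the habits? Their correlation is about 0.41, giving a variance inflation factor of 1.2 and standard errors only about 10% larger. I'd need a correlation nearer 0.8 or 0.9 to expect serious instability, so I can dismiss that.

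I also wonder what the other steps do. LASSO could drop one habit and hand part of its effect to the other, but the stated model retains both. Adjusting for gender could lower the estimates further if both habits concentrate in men and men have a higher risk of their own. Reversing the expected direction would require substantial opposing confounding, which nothing here suggests.

I therefore expect both adjusted hazard ratios to be smaller than the unadjusted ones, falling from roughly 2.5–2.7 to about 2. With 80 events, a rough 95% interval for each would be 1.1–3.6, so either could miss significance despite a real effect. The drop would reflect the ordinary removal of confounding between the two habits.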